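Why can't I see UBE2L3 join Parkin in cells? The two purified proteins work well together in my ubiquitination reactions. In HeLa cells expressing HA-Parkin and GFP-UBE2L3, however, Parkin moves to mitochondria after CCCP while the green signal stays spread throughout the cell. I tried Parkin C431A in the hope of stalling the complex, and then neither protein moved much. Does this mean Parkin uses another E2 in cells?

A true partner can look just like that. The E2 binds too briefly to build up, and HA-C431A lacks the ubiquitination feedback needed for strong recruitment.

Make both proteins multivalent. Fuse C431A to the oligomeric Ash tag, which lets it gather on mitochondrial phospho-ubiquitin without catalysis, and fuse UBE2L3 to tetrameric Azami-Green. With transfer blocked, multiple simultaneous contacts retain the E2 in visible foci. Leave the E2's catalytic cysteine intact, because its ubiquitin cargo stabilizes binding.

Coexpress the pair and image before and after three hours of CCCP, as some E2 fusions form puncta without treatment. In every cell, calculate green intensity on the mitochondrial marker divided by total green intensity. That fraction should rise for a partner, but not for Azami-Green alone or the binding-defective F63R mutant.

This is an overexpression assay of binding. To establish function, verify E2 loading and test ubiquitination of isolated damaged mitochondria with active Parkin over tenfold enzyme dilutions, since some recruited E2s do very little.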